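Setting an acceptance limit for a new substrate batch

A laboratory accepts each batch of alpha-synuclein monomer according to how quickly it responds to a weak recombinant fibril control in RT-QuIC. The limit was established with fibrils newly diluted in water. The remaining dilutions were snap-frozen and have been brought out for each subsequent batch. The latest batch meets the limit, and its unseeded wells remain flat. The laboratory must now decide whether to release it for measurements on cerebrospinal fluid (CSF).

A lag limit tests the monomer only if the seed has constant potency. Fibrils frozen after dilution in water can gain activity, noticeably after one thaw and further after five. Because the gain is greatest in weak dilutions, a reused control may allow sluggish monomer to pass. Fibrils diluted in CSF show no obvious gain, so a control is defined by its diluent and its freezing history together.

The release decision should be made as follows.

First, thaw a single-use portion of concentrated fibrils and prepare a new dilution series. This is the most important step, because it restores the conditions under which the limit was set.

Second, test that series with both the candidate monomer and an accepted batch on one plate, including replicate and unseeded wells. A scorer unaware of the layout records the final reading before each trace leaves baseline.

Third, fit the straight part of each series to lag = a − b × log10(concentration). Apply the limit to the fresh control, and compare the slopes of the two batches.

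Fourth, test both batches with a fixed spike in seed-negative CSF from several donors, alongside water. Performance in water cannot predict this result, since CSF stimulates some laboratories' assays and inhibits others. Donors may differ by hours, which also makes later quantities across donors approximate.

Fifth, assess earlier approvals. Expose whole series in each diluent to zero, one and five cycles, and run them together in three independent experiments. With Δt defined as cycled lag minus fresh lag, the control's apparent strength has changed by a factor of 10^(−Δt/b). Calculate this at each concentration, using the fresh slope. Local measurement is necessary because support for the effect is limited to one laboratory, and it may not extend to other fibrils, slow freezing or long storage.

Release the batch if it passes with fresh seed, performs comparably to the accepted batch in CSF and gives flat blanks.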